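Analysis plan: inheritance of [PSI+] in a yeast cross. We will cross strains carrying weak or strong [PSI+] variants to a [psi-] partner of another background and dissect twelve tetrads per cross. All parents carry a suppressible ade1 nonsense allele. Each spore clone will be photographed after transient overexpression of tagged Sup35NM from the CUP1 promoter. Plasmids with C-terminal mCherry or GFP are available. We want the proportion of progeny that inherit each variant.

Cells that carry [PSI+] usually look diffuse with overexpressed Sup35NM-mCherry under conditions in which Sup35NM-GFP shows foci. This holds across variants and backgrounds, though an occasional strain shows mCherry foci fairly often. Scoring with mCherry could therefore make faithful inheritance look like widespread loss, or suggest a segregating modifier of inheritance where none exists. The fusion's ability to enhance suppression and induce the prion does not qualify it for imaging.

**Reporter.** All progeny will be scored with Sup35NM-GFP. Because it increases toxicity in [PSI+] cells, master cultures will remain uninduced.

**Controls.** Each session will include both [PSI+] parents and a [psi-][pin-] strain, matched in background as far as possible. Controls and progeny will carry the same plasmid and receive 50 µM copper sulfate under the same conditions. A [psi-][PIN+] control will show aggregation caused by the reporter. Rings will be recorded as new aggregation, and dots will not by themselves prove inheritance, since they can also be new.

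**Measurement.** For each clone, we will divide cells with foci by cells scored and compare that fraction with the controls. Diffuse clones will be interpreted only if the relevant [PSI+] parent shows clear foci. Otherwise we will check the induction and that parent's status.

**Red imaging.** Should red become necessary, we will use Sup35NM-TagRFP-T with a Leu-Asp linker, which also increases toxicity. Its GFP-like behavior rests on images from a single background. We will accept it only if, side by side, it gives foci about as often as GFP in the positives and stays diffuse in the negative.

**Confirmation.** Uninduced clones will be tested for nonsense suppression and for its loss after three passages on 4 mM guanidine hydrochloride.

**Reporting.** Inheritance will be confirmed [PSI+] clones divided by all clones with resolved status, separately for each variant. No negative based on mCherry alone will enter that calculation until it has been retested with GFP.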